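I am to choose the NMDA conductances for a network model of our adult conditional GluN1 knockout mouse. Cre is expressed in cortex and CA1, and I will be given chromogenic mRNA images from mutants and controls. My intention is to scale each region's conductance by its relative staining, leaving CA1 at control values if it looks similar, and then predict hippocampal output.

That default could misrepresent many cells. In one line, with one probe, adult CA1 stains almost normally although about half its pyramidal neurons lack detectable spontaneous NMDA currents. I need our own fraction.

I will request blind recordings from several mutants and age-matched floxed littermates, scoring whether D-AP5-sensitive slow events survive NBQX in magnesium-free solution. That score remains unvalidated against independent single-cell deletion measurements. I will set a cell's conductance to zero only where evoked responses retain AMPA but lack the controls' NMDA component, and keep CA1's parameters open until then.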